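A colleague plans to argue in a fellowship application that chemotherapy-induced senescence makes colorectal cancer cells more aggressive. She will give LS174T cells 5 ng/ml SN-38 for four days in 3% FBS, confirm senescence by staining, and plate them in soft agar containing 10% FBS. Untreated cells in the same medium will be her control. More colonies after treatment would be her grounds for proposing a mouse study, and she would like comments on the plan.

She can expect colonies from some treated cells and few or none from her control, but that would not show increased aggressiveness. Untreated LS174T cells grow in agar after culture in 10% FBS and do poorly after about five days in 3%, whatever reassurance the 10% in the agar seems to offer. This serum dependence rests on anecdote, but it means SN-38 may merely preserve or restore an existing ability.

She should keep her control, which correctly measures the drug's effect in 3% FBS, and add untreated cells precultured in 10%. Those should reliably form colonies within 10 to 20 days. Every arm needs the same harvest and 5,000 viable cells per well of a 96-well plate. Colony growth on plastic is no substitute, since the large, mostly senescent survivors do worse on plastic but better in agar than the small, dividing ones.

If the two controls are similar, her design is adequate. If the 3% control is lower, she should add SN-38 in 10% FBS, and base the mouse proposal on enhanced agar growth only if that arm exceeds the untreated 10% control.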